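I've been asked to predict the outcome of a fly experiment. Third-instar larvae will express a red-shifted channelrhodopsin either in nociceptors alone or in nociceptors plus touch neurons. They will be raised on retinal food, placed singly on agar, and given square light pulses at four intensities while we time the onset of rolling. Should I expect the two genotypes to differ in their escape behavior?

I notice that strength varies four ways while onset never varies at all. When different mixtures of neurons are all switched on at a stroke, the shared timing may dominate the response and obscure what the mixtures do differently.

Mouse lines with nociceptor-only or pan-sensory expression behave this way: fairly alike under pulses, sharply different under slowly rising light. Touch fibers may inhibit nociceptive signaling during the rise, though that is untested. My larvae have a similar contrast in expression but different circuits, so I can't predict the direction, or promise any separation. I do suspect that pulses could understate a difference and lead us to dismiss the touch neurons.

I'll propose making the time course part of the design. Alongside pulses, both genotypes will get the same linear ramp, piloted so that the faster one rolls early and late responses have room to appear. I'll try seven ramps per larva, counterbalanced with pulses, and check for drift. For each larva I'll calculate median latency and coefficient of variation, then compare genotypes on both.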